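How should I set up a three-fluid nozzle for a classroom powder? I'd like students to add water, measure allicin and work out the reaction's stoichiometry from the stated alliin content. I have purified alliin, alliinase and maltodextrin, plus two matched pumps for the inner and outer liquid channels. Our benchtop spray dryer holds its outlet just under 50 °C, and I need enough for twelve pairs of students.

Best answer: You might expect the difficulty to be keeping the enzyme alive, but maltodextrin and an outlet that cool should preserve nearly all its activity.

Think instead about the fact that your reactants will be together in water for about a second before they become powder. Their starting positions can affect how much reacts in that time. The likely picture is that bulky molecules diffuse too slowly to escape the receding surface and get locked in the first crust, while small ones travel toward the middle, which dries last. Starting the catalyst outside helps keep the two apart. Starting it in the middle brings its substrate to it while it is still active.

Your bulky molecule is alliinase and your mobile one is alliin. If you tuck the enzyme into the core for protection, expect to lose more than 20% of the allicin at equal flows. Your students would count alliin that had already gone, and conclude that each allicin takes more than two molecules to make.

So connect alliin to the inner channel and alliinase to the outer. Use 3% maltodextrin in both, pump each at 2.5 mL/min, and set the inlet to 120 °C. Load alliin at 1–4% of the carrier mass, with about a tenth as much enzyme, adjusted for its activity. Before the class, dissolve a sample and assay it after an hour. It should match an equivalent blend of separately dried ingredients, with a ceiling of 0.46 mg of allicin per mg of alliin. Then seal the portions and keep them dry.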